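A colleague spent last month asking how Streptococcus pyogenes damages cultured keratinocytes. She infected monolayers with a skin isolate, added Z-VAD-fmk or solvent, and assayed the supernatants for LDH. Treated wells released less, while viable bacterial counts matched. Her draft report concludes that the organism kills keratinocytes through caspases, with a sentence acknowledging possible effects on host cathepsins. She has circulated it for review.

LDH escapes when membranes rupture, so a drug lowers the signal by slowing any step toward rupture, whichever organism supplies that step. The draft considers only host enzymes.

Staphylococcus aureus shows the risk. Its cysteine protease staphopain A promotes apoptosis-like epithelial death and is itself inhibited by Z-VAD-fmk. Losing that enzyme removes most early lysis while leaving early bacterial growth intact, so matching counts offer no reassurance. Even there, the inhibition evidence comes from purified protein, and its share of cellular protection is unknown. For a streptococcus, cross-inhibition needs its own test.

First, check what the isolate secretes. S. pyogenes has a cysteine protease, SpeB, whose expression varies between strains.

Second, and most usefully, measure purified SpeB activity with a fluorogenic substrate at drug concentrations below, at and above the one used on cells. Run solvent, enzyme-free and E-64 wells alongside. Inhibition in that range would make a bacterial target a serious alternative.

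Third, repeat the treatment with existing parental, SpeB-deficient and complemented strains. Correct each reading with its matching uninfected well and compute protection = 1 − (treated LDH / solvent LDH). Extend the time course until the mutant gives measurable lysis, since a denominator near zero makes the ratio useless. If the drug still protects, it has a target besides SpeB. If it stops protecting, it could be acting on SpeB or on caspases downstream. Protease added to the medium cannot replace these infections, as it may not reach the relevant compartment.

Fourth, knock out the candidate caspases and film whether activation comes before rupture in parental cells. These controls follow from reasoning and will need validating in her system.

Until then, the report should give the size and timing of protection and state that neither caspase dependence nor a bacterial drug target has been established.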